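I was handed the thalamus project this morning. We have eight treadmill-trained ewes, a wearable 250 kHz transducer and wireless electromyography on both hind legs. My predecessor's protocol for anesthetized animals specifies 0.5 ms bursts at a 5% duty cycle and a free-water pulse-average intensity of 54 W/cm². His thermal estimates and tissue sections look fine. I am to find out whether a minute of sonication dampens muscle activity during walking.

With skull transmission near 0.26, his setting delivers about 14 W/cm² in situ, or 0.7 W/cm² averaged over time. That sounds mild, but his animals were in no state to object. Awake, most of mine might toss their heads or lurch, however well trained. Nobody knows why, although the scalp does meet the beam before the skull weakens it.

So my first job is to find a dose for each ewe. I will sonicate for about ten seconds, watch her, and turn the intensity down and retest until she ignores it. I should expect around 5 W/cm² in situ, with the odd animal needing a tenth of the old setting. Those guides are thinly supported, so I cannot skip anyone.

Will I still see anything? Suppression should be only a few percent, so I need randomized thalamic, no-ultrasound and intensity-matched off-target sessions, with video to exclude stray movements. I will compare rectified amplitude in 30-second segments with baseline, looking for a reversible dip in the opposite leg that the controls lack.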